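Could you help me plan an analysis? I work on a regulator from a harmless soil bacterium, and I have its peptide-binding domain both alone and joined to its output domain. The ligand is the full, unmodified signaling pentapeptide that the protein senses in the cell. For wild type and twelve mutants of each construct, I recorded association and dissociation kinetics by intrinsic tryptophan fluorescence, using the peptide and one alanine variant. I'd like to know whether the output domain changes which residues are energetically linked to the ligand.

A quick ranking of affinity losses would confuse residues that contribute to binding with residues coupled to your substituted position. You need complete four-way comparisons, and you already have the measurements for them.

I would ask for more if your ligand were a labeled snippet of a larger partner. Distal couplings seen with such snippets can fade with a longer peptide that binds just as well, leaving the constructs looking more alike. Your five residues are the whole natural signal and carry no dye, so there is nothing to extend or relocate. Go ahead with the standard analysis.

1. Fit the traces, and take kon from the slope of observed rate against peptide concentration under pseudo-first-order conditions. Take koff from the dissociation experiments.

2. Calculate Kd = koff/kon. If there are two phases, pair rates from the same conformation and record your choice.

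3. For each mutation in each construct, collect the constants for the wild-type pair (Kw), protein mutant (Kp), peptide variant (Kl) and both changes together (Kpl).

4. Work out RT ln[(Kp × Kl)/(Kw × Kpl)]. Say in your methods that negative coupling means the combined changes hurt binding more than their separate effects predict.

5. Subtract the lone domain's value from the joined construct's value, carrying the rate errors through.

6. Repeat several cycles from start to finish. Good kinetics can reach about 0.1 kcal/mol per coupling, so I wouldn't interpret gaps under roughly 0.2–0.3 kcal/mol, and I'd raise that bar if your scatter is larger.

You can report the differences that hold up as effects of the output domain on coupling to that position of the natural signal. Name the peptide and substitution, and map the residues onto your structure if you have one.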